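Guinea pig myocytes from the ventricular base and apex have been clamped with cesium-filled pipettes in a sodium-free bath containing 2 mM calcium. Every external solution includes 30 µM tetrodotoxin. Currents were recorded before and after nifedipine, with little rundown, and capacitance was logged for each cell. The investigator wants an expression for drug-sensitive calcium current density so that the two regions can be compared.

Each sweep is a sum:

I = I(L-type) + I(Na⁺ channel) + I(background).

Subtraction retains whatever the added drug blocks. When that drug is tetrodotoxin, it retains both Ca²⁺ entry and Cs⁺ exit through Na⁺ channels, which can cancel in a sodium-free bath. Here tetrodotoxin is present throughout, so the Na⁺ channel term is essentially zero in both sweeps. Stable background cancels, leaving:

L-type density = [I(before) − I(nifedipine)]/capacitance.

Keep the cesium pipettes, evaluate this around the inward peak, and compare base with apex in the ordinary way.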